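Ten tidy chromosomes can be counted in an Arabidopsis cell whose DNA is still broken. In certain repair mutants, fragments show only in the second meiotic division, probably because sister copies hold the pieces together until then. Normal appearance may simply mean that the demanding test hasn't come yet.

**Exercise**

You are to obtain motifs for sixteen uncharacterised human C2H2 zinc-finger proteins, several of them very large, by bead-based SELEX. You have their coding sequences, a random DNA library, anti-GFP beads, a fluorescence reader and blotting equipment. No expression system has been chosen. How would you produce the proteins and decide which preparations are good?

**Solution**

The handiest checks come before the protein has had to do anything, so they will pass material that fails once challenged. A bright, full-sized fusion corresponds to the tidy chromosome, and selection to the second division. Choosing a system by expression could leave you with sixteen approved preparations and two motifs.

The best source has to be learned. Wheat germ extract works roughly half the time, human lysate one time in six, and E. coli-based translation one in ten, for reasons unknown. Use an SP6 wheat germ vector with N-terminal eGFP, adding array-only constructs for the large proteins. Prepare 5 µL of coupled reaction per selection per cycle. Let fluorescence and blots flag failed expression, and call a preparation good when its motif reproduces.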